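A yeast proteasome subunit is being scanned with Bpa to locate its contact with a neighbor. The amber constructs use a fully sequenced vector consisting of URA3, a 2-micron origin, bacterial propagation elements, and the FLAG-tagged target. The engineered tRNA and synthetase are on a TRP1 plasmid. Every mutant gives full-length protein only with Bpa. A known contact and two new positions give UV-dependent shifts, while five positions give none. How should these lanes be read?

A shifted band requires three events: Bpa enters the protein, a partner lies within reach, and light drives the reaction. A blank lane says something about the second only when the other two are secure.

Incorporation can suffer when a LEU2 marker fragment brings along its neighboring leucine tRNA gene, as reported for pESC-LEU. These plasmids use URA3 and TRP1, so that fragment is absent and there is nothing to repair. The Bpa dependence of full-length protein also supports incorporation at each position.

The known contact establishes that illumination and detection work. What remains to distinguish the lanes is mainly the local environment of each residue.

Read the scan in the usual way, using the existing constructs. Score the two new positions as cross-linking sites, and confirm the partner's identity with an antibody or a second tag. Record the other five as having no detected cross-link. Since Bpa reaches only about 3 angstroms, those residues could still lie close to the interface.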